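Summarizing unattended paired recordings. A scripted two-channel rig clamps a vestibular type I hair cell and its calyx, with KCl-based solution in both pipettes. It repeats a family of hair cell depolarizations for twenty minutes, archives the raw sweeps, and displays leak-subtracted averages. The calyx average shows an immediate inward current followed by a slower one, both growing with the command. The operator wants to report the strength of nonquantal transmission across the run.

Reopen the unsubtracted hair cell channel and confirm, block by block, that a cell was still attached. After a seal fails, positive commands can expel K+ onto the calyx and reproduce both response components. Leak subtraction erases the evidence, and averaging mixes good blocks with bad.

Divide holding voltage by holding current. Usable seals exceed roughly 100 MΩ, whereas 10 MΩ suggests an open tip. Look for membrane capacity transients during ±10 mV steps around −100 mV, and for nonlinear activation and tails during larger steps. If the transients are gone and the offset-corrected current-voltage plot runs straight through the origin, reject the block.

Use the calyx for corroboration. Equal jumps at onset and offset point to the artifact, as does a slow time constant within about 10% of that from a +10 mV step to the calyx itself.

Rebuild the averages from passing blocks, and script these test pulses into future runs. The cutoffs are approximate and partial failures can slip through, so also compare each block with the earliest ones.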